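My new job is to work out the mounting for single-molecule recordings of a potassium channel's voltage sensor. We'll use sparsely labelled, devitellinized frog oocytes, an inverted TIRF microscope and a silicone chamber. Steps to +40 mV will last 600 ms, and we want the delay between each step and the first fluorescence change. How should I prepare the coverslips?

My instinct is to get the cell as close to the glass as possible. But the space I'd be closing is also the electrical connection to the thing I'm measuring. Thin down a conductor and whatever it feeds takes longer to charge.

Naked membrane seals onto clean glass, so my molecules would feel each step late, without any warning from the electrodes. Even if the voltage arrived well within 600 ms, the early delays would be inflated, and I might invent an extra closed state to explain them.

So the coating has to hold open a layer of saline, within about 100 nm of the surface. Albumin would only discourage adhesion and add a few nanometres. High-molecular-weight polyethylenimine is the known working cushion, though I'd never have picked a polycation from first principles.

I'll have the glass piranha-cleaned by a trained colleague in the hood, rinsed and stored under water. Just before use, I'll dry it with nitrogen, fit the chamber, and add 750 kDa polymer at about 8.6 mg/mL in saline. After 30 minutes I'll rinse extensively, leaving the chamber filled for the oocyte.

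Underside recordings with di-8-ANEPPS should show faster charging than on bare glass, and I need it several times shorter than the delays I interpret. I'll also confirm that single molecules stay visible and that their average reproduces the macroscopic response.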